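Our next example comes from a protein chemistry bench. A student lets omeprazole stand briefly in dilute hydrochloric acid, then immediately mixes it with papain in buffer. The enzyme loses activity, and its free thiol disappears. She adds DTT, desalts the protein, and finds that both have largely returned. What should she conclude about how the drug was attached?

She should conclude that it was probably attached through a disulfide. You would worry about a different, reduction-resistant linkage if the drug had met the protein at neutral pH with no acid activation. But remember the hydrochloric acid. That step generates the same reactive species that forms in the stomach, so the textbook chemistry applies. DTT cleaves the disulfide, the cysteine is freed, and the enzyme works again. She can express the recovered activity and thiol count relative to a drug-free sample handled identically, and report reversible cysteine modification.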